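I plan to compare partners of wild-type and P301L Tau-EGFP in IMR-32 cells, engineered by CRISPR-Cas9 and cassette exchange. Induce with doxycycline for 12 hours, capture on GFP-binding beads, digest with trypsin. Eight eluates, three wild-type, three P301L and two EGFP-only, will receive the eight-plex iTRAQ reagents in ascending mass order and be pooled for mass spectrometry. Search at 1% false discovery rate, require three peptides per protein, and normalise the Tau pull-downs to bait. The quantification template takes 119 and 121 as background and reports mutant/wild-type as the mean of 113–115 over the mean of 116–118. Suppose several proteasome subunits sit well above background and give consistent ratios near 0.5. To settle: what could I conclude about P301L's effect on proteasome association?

The result would mean that P301L Tau recovers about twice as much proteasome per unit of bait as wild-type Tau. The template's ratio is upside down.

Labelling in the listed order puts wild-type in 113, 114 and 115, P301L in 116, 117 and 118, and EGFP-only in 119 and 121. The background channels are correct, but 113–115 over 116–118 is wild-type/mutant. A reported 0.5 therefore corresponds to a mutant/wild-type ratio of about 2. Normalising to bait corrects for the amount of Tau captured and leaves the inversion in place.

Could a wrong clone or swapped tubes also misassign the Tau forms? Nothing suggests either, and a single swap between groups would show up as discordant replicates. The template error, by contrast, occurs even when every bench step is done correctly.

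Change the formula to the mean of 116–118 over the mean of 113–115, and record the channel assignments beside it. With several subunits agreeing well above background, the conclusion would be that P301L increases proteasome association roughly twofold.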